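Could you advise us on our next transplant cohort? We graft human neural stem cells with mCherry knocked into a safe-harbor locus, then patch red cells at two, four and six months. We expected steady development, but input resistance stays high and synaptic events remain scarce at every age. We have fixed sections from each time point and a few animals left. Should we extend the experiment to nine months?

Before adding months, find out whether your neurons are disappearing from view as they develop. Even safe-harbor reporters can be silenced during differentiation. If that tracks maturation, you could be picking the least developed cells at every age while the rest progress. Support for this is only qualitative, but your sections can test it.

Stain each age for human nuclear antigen and NeuN, adding DCX or SOX2 to identify immature cells. Choose human neurons without looking at mCherry, then score their native signal against what you can see in live slices. Calculate the targetable fraction for each animal. If it drops with age, or is lower in mature cells, your sampling is skewed.

Use the remaining animals to record bright, dim and unlabeled graft cells. Put a green dye in the pipette so that you can confirm afterward which were human neurons.

If the unlabeled neurons fire better and receive more input, the red cells understated your graft. If they are equally immature, or almost every human neuron is still red, waiting longer makes sense, since human neurons mature slowly.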